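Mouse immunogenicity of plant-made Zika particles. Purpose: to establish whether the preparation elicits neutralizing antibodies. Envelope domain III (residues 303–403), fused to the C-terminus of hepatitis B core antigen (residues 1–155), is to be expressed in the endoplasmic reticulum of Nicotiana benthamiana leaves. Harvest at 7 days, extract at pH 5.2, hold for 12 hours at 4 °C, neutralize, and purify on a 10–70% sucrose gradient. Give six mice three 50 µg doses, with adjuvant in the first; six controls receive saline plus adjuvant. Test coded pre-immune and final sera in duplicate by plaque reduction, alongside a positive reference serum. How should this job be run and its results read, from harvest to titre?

I start in the leaf, where my first worry is that fusion and plant expression could misfold domain III, giving antibodies that bind the immunogen but miss the virus. Most copies would have to be wrong to abolish neutralization. This domain folds independently, its single disulfide suits the oxidizing endoplasmic reticulum, and it lacks the envelope's usual glycosylation site, so wholesale misfolding seems unlikely.

Next I follow it through extraction. The pH 5.2 hold precipitates much of the Rubisco, and some particles could join that pellet or lose domain III to proteases. But core particles are sturdy, the hold is cold, and domain III normally survives endosomal acidity. I expect a modest yield loss, which dosing by recovered antigen corrects. On the gradient, free fragments stay near the top while particles travel inward.

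Could a C-terminal fusion be hidden inside the shell? That end of core protein lies toward the interior, but a domain of about 100 residues on every subunit would be crowded there, and particles also come apart in the animal. With roughly 20 µg of domain III per dose and three doses, even partial exposure should suffice. Antibodies against core or plant proteins should not reduce Zika plaques.

I would therefore run it as planned. I would clarify before neutralizing, blot pellet and fractions for intact fusion, confirm particles and binding by a conformational domain III antibody, remove the sucrose, and dose about three weeks apart. I would bleed two weeks after the last dose, heat-inactivate the sera at 56 °C for 30 minutes, and test twofold dilutions from 1:10 against roughly 50–100 plaque-forming units. Each titre is the reciprocal dilution halving plaques relative to virus-only wells, provided the reference serum performs. I expect neutralization in immunized mice, with pre-immune and control sera negative, which would establish that the preparation elicits neutralizing antibodies.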